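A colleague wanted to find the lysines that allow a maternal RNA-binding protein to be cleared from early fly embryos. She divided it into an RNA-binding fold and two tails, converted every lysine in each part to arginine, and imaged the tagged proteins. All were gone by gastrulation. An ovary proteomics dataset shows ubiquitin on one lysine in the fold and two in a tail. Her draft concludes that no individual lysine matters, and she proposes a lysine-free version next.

The conclusion goes beyond these constructs. It assumes that a protective substitution stays protective whatever else is changed around it. A heavily substituted fold can be cleared on time even when one of its substitutions, made alone, would preserve the protein. Arginine keeps the charge but is not necessarily harmless. The lysine-free version and any add-backs would carry the same risk, and more fly lines would not remove it.

I recommend the following revision.

1. Put the three lysines from the ovary data first. Evidence from another tissue is good enough for choosing candidates.
2. Build three single mutants and the triple. This is the essential change, because it tests the candidate in the fold while leaving its neighbors intact. Use inducible expression in case a stable variant harms egg development.
3. Measure old and new variants against wild type before clearance begins, and in any cells that normally retain the protein. If the fold mutant starts dim, its disappearance is particularly weak evidence. It still needs the single-site test if it starts bright.
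4. In each independent line, score the fraction of cells with signal at a matched embryonic stage. Do not trust a remnant seen in only a few lines.
5. If the triple persists, compare the suspected site alone with the remaining pair. Persistence of only the single localizes the effect. If every single fails, test small combinations for redundancy.
6. Confirm that a persistent variant is in its usual place. Should it associate with chromatin, check photobleaching recovery for tighter binding. Calling the residue a ubiquitin acceptor in embryos will take direct biochemistry.

This kind of concealment is known from imaging of one domain in one protein, and neither its mechanism nor its frequency is established. The draft should therefore describe the fold as still open, without claiming that the site is there.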